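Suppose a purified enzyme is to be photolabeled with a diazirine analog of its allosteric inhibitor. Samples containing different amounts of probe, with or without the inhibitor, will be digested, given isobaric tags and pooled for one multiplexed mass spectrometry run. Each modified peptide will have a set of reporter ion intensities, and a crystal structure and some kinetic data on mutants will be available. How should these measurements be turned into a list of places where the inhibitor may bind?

Start with what makes the signal. Reporter intensity depends on how often the probe is near a residue, how readily it reacts there and how well the peptide is detected. For one peptide at equal loading, the last two factors roughly cancel in the ratio R = signal with inhibitor / signal with vehicle.

A low R therefore suggests that the inhibitor keeps the probe away. An R near one says only that labeling was not reduced. That could occur if the probe bound much more tightly, if both molecules fitted together, or if the probe merely stuck nearby. The first two possibilities allow a real inhibitor site, so a cutoff on R cannot rule one out.

The known example is detergent-solubilized HCN1, where AziPm labeling of S6 withstands excess propofol beside a probable propofol pocket. Its cause is unsettled, and it is a single case, so treat it as something to watch for in this enzyme. The reasoning leads to a workable procedure, though not one shown to outperform a cutoff.

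1. Record all reproducible adducts, and call poorly covered regions untested.
2. Titrate the probe, borrowing the AziPm series of 3, 10, 30 and 100 μM as a start. Compare curve shapes, since absolute yields differ between peptides.
3. Measure R with 10 μM probe and 1 mM inhibitor, solubility permitting, against matched vehicle.
4. Rank first the protected sites that label early and plateau. Demote any whose domain can be deleted without losing inhibition.
5. Retest unprotected sites in replicate at 3 μM probe if detectable. Extra inhibitor could suppress labeling nonspecifically, so hold it constant. Fix the assay if a known protected peptide fails, and promote candidates that fall beyond scatter.
6. Report persistent adducts as unresolved, since persistence cannot separate the three possibilities. Mutate around them when the structure or kinetics independently supports a pocket within one or two helical turns.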